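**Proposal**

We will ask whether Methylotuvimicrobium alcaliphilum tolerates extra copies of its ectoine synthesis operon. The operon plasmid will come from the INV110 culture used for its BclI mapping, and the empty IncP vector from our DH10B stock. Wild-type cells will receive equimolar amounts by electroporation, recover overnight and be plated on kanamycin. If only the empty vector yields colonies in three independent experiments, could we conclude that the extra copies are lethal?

**Review**

The test and control plasmids differ in where they were grown as well as in what they encode. Whenever DNA passes between species, its previous host can affect whether it establishes. The likely reason is that the host's methylation determines which sites the recipient can cut. A comparison of inserts then becomes a comparison of hosts, and repetition merely reproduces the bias.

Here the empty vector carries Dam and Dcm marks, whereas the operon plasmid from INV110 carries neither. Your predicted result would be expected even with a harmless insert. You could report lethality and abandon a useful route to ectoine production for no reason.

Plasmid for electroporation into M. alcaliphilum should be made in Dam⁺ Dcm⁺ E. coli, because DNA from hosts missing Dcm or both enzymes can yield nothing. Keep the INV110 material for mapping, move the operon plasmid into DH10B, and purify both plasmids side by side. Add a no-DNA control and confirm colonies by PCR. If both plasmids then do badly, the native plasmid may be hindering the IncP backbone, and a cured recipient is worth considering. If only the operon plasmid fails, you have reason to examine its preparation and then test it for toxicity.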